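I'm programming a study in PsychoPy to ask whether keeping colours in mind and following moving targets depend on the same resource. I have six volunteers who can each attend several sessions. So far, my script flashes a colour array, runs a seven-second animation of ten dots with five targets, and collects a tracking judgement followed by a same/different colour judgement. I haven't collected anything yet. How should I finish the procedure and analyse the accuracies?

Rebuild the trial so that the tasks run over exactly the same period, and withhold the question until both probes are up. Your script makes memory wait through an animation that volunteers may treat as the main job. You could see a memory deficit and no tracking deficit despite a shared resource, even after calibration and with tracking judged first.

Open with about 1.2 seconds showing the colours alongside your ten dots. Keep the dots black and identify the five targets with rings. During the animation, drop the rings and leave the memory discs in place, turned white. Maintain at least 2.5 degrees between objects.

When the dots freeze, circle one and bring back the colours simultaneously. The circled dot should be a target on 50% of trials, and one colour should be new on 50%. Then ask just one question, picked at random, because a first response can disrupt a second. For baselines, reuse these displays and tell people what to ignore.

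Before the main sessions, tune speed and colour count for every volunteer, as easy tasks conceal costs. Allow each task about 50 trials over a broad range and another 50 around threshold, without cutting this short. Aim at 70% correct, expecting about 75% with practice.

Each person needs around 250 responses in each of the four task-by-load conditions. Run a logistic regression per person with task, load and task × load. A task's cost is ln[s/(1−s)] − ln[d/(1−d)], where s and d are single-task and dual-task accuracy. For scale, 0.6 corresponds to going from 75% to 62%.

The supporting evidence is thin, so compare individual directions with the average and look for ceiling baselines. If just one task suffers, examine timing and priority before claiming independence. If both do, they may be competing at encoding. Staggering encoding helps with a storage-only question, but makes a missing tracking cost hard to interpret.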